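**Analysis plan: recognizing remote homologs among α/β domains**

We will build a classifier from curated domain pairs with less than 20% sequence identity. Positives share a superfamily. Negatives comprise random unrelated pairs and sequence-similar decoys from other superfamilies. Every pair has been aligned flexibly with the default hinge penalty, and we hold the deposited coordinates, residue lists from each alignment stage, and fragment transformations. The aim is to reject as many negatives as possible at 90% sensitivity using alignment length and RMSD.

**Primary feature.** RMSD will be recomputed from one rigid superposition of the deposited coordinates, using the flexible alignment's matches. Fragment transformations will be discarded. Despite the hinge penalty, they bring locally similar parts of unrelated domains together and make negatives resemble positives.

**Calculation.** We will take the N matches preceding any final rigid-cutoff extension, center both Cα sets, and fit one proper rotation R by the Kabsch algorithm. All matches will enter RMSD = √(Σ‖aᵢ − Rbᵢ‖²/N), without pruning. Values should generally exceed their bent counterparts.

**Classifier.** Pairs will be called homologous when RMSD − mN falls below t. Both m and t will be trained to maximize the true negative rate at 90% sensitivity.

**Evaluation.** Because the size of the advantage is unknown, rigid and bent versions will be compared at equal sensitivity on withheld superfamilies. Decoys and random pairs will be reported separately.

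**Limits.** Strongly hinged homologs will be inspected for separate scoring of their parts. We will make no claim about unrelated domains sharing a fold.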